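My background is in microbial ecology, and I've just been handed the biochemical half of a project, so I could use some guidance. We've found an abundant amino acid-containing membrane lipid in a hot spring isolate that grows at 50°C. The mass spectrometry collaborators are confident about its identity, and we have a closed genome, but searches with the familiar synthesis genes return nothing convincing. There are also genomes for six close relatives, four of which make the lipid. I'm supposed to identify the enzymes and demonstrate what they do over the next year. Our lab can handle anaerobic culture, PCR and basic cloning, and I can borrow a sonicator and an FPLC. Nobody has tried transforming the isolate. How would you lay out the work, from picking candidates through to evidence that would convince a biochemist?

I'd shortlist by comparative genomics, screen in E. coli cells and lysates, then prove the chemistry with purified enzymes. That can convince a biochemist without transforming your isolate.

- Months 1 to 2: Recheck the two nonproducers under matched conditions, including low phosphate, which often induces aminolipids. Use OrthoFinder to find genes shared by all five producers and absent from both nonproducers. Prioritise clusters containing acyltransferases, adenylating enzymes or hydrolases, using HHpred or Foldseek to spot remote relationships.
- Months 3 to 5: Express five to ten candidates, singly and as clusters, from His-tagged pET constructs in BL21(DE3). Try 0.2 mM IPTG overnight at 20°C, then shift half to 42°C for a few hours, since the enzymes may need warmth. Compare lipids with empty vector by LC-MS. Adenylating candidates, such as GH3-like proteins, can be active yet make nothing detectable in cells, so also assay their lysates with ATP, magnesium, amino acid and Triton-dispersed fatty acid. Try palmitate and any expected hydroxy acid separately, since the latter can give a much weaker signal.
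- Months 6 to 9: Purify hits by nickel affinity and gel filtration. Assay at 50°C with amino acid plus acyl-CoA, acyl-ACP, or fatty acid with ATP and magnesium. Feed the first product to the next enzyme.
- Months 10 to 12: Show that activity requires each substrate and disappears in an active-site mutant. Match retention time and fragmentation to a standard, confirm labelled amino acid incorporation, and measure substrate preferences.

Try the assay on sonicated isolate early, anaerobically if it is an anaerobe. That reveals the acyl donor and provides a fallback: follow activity through FPLC fractions and identify the proteins by proteomics.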